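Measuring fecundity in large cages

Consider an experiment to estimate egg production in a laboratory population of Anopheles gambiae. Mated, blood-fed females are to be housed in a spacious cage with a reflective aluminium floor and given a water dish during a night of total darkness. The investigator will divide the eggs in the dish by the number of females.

Reporting that quotient as fecundity risks an underestimate, for under these conditions females often lay on the floor. Clean it first and inspect it after each of two ordinary nights. If eggs are scarce there, retain the procedure. Otherwise, illuminate the dish dimly all night, treating the benefit as something to be measured. Alternate lit and dark nights, with the dish fixed and the floor freshly cleaned, and count eggs on both. Where lighting increases the proportion in the dish, adopt it for all collections in every cage being compared.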